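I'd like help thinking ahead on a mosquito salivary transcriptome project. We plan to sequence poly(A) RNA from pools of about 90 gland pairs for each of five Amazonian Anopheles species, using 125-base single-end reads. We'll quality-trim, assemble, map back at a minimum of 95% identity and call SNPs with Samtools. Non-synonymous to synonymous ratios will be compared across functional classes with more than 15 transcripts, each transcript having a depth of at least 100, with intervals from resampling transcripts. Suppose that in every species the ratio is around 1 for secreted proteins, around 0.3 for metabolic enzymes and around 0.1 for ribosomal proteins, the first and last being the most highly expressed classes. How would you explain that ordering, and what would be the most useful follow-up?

Your ribosomal class provides a useful check on coverage. Deeper sequencing can reveal more rare variants and errors, both relatively rich in non-synonymous changes. But to explain a tenfold gap, depth would have to inflate secreted transcripts while sparing the similarly abundant ribosomal ones. With that contrast and your depth floor of 100, coverage is an unlikely explanation.

Collapsed paralogs deserve some thought, because salivary proteins often belong to gene families. Your 95% identity threshold excludes reads from older duplicates, though, so recent copies would have to supply much of the variation in all five species. They are more likely to inflate a few transcripts than to create the ordering.

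I would read this as a real gradient in constraint: purifying selection is strongest on ribosomal proteins, intermediate on enzymes and weakest on secreted proteins. Host immunity may also favor salivary diversity, but a ratio near 1 does not establish that. It is the neutral expectation if normalized per site, whereas neutral raw counts would give roughly 2.5 to 3.

The most useful follow-up is a McDonald-Kreitman comparison of polymorphism and divergence in single-copy orthologs from your closest species pairs, ideally with genomic sequences from individuals. Excess non-synonymous divergence would support adaptive evolution, while similarly high ratios within and between species would favor relaxed constraint.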